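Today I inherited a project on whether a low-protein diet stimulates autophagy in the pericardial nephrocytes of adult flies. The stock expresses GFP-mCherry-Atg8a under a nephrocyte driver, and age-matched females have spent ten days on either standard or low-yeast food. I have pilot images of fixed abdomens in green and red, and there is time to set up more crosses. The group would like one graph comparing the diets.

The detail that matters is that these are nephrocytes, which are highly degradative cells. Their larval garland relatives appear to consume this reporter so fast that inducing autophagy dims them without producing large, countable vesicles. The mCherry signal there is irregular too, possibly because the cleaved tag aggregates. If adult pericardial cells behave similarly, counting spots could reverse my diet ranking, and a red/green ratio would not rescue it.

My candidate readout is therefore whole-cell GFP, with a fall meaning more autophagy. Findings vary between labs even for garland cells, so I must establish the direction here first.

1. I will prepare neutral, Tor RNAi and Atg5 RNAi flies, matching driver, temperature and UAS transgene number to keep reporter production comparable.
2. I will use them to fix imaging settings that leave the faintest cells above background and the strongest unsaturated.
3. I will trace whole cells at the nuclear plane and record mean GFP minus background, without segmenting anything inside.
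4. I will average the three brightest representative cells in every fly, starting with five to ten flies per group and adjusting to the effects in my controls.
5. I will calculate relative GFP = fly mean / mean of control flies.
6. I will proceed only if Tor knockdown falls below one and Atg5 knockdown rises above it. If induction instead gives large, clear vesicles, I will score puncta.
7. I will then compare diets in the same way, using standard food as the reference and flies as replicates.

A low-yeast value below one would suggest more autophagy, though it would not give a degradation rate. Protein restriction can also alter translation and cell size, so I need to see whether plain GFP under this driver stays level and whether Atg5 knockdown restores the reporter. Before we publish, I want electron microscopy to confirm autophagic vesicles.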